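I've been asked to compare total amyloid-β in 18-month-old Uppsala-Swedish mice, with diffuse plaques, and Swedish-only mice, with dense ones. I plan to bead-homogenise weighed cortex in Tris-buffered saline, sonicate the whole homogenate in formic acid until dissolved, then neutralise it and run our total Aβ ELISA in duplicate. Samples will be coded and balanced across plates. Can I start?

These groups package the same peptide differently, which makes me pause. Any step that keeps one portion and discards another can turn a difference in packaging into an apparent difference in amount.

That is the trouble with saline supernatants. At 16,000 g, dense cores should mostly pellet while pieces of diffuse plaque probably stay up. Uppsala-Swedish brain then gives the most aggregate signal despite having less Aβ, and falls behind at 100,000 g.

But this requires a separation, and I have none. The entire homogenate goes into formic acid, which dissolves compact and loose deposits alike. No pellet is left to hide either.

So I'll run it as written: dissolve, neutralise, dilute into the standard curve, and report total Aβ per gram of cortex for each line.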